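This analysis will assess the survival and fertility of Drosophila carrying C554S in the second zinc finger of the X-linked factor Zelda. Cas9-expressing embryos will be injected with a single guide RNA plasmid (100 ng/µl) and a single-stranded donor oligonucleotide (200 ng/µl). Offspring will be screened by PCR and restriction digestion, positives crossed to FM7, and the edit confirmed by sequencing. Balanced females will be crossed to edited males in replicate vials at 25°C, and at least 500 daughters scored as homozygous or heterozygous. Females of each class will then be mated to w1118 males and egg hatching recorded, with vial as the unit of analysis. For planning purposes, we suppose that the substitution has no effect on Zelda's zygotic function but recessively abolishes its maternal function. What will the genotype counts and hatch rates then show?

If this experiment gave you the wrong answer despite clean sequencing, the likeliest hidden step would be making the rest of the edited X homozygous along with C554S. FM7 keeps that chromosome together, so an off-target edit or existing variant would travel with it, and sequencing zelda wouldn't show it.

To distort the counts, that passenger would have to reduce survival substantially. An ordinary X-linked lethal would already have prevented you from getting edited males, and a male-sterile mutation would have stopped the cross. A female-specific lethal or recessive female-sterile mutation could slip through, but one reasonably specific guide is unlikely to hit such a gene. Under your assumption, a second maternal-effect lesion would also leave the hatch result unchanged. Agreement between independently derived lines would help secure the attribution, but I wouldn't expect a different outcome.

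You might also wonder whether the maternal defect removes the homozygotes before you can count them. It won't, because their mothers are heterozygous and load functional Zelda into all their eggs. The daughters then rely on zygotic function, which you assume is intact. The same reasoning gives you viable edited fathers. In the next generation, the wild-type allele from the w1118 father reaches only daughters, and its expression comes too late to replace the maternal protein needed to activate the genome.

You should therefore see homozygous and heterozygous daughters at about 1:1, distinguishable by the Bar eye marker on FM7. Among 500, expect about 250 of each, with chance variation of roughly 22 either way and perhaps a small homozygote excess if the balancer reduces survival. Homozygous females should mate and lay, but essentially none of their eggs will hatch, whatever the embryo's sex or genotype. Eggs from heterozygous females should hatch at about the normal rate for a balanced stock, roughly 80 to 95%. That is the pattern of a recessive maternal-effect lethal.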